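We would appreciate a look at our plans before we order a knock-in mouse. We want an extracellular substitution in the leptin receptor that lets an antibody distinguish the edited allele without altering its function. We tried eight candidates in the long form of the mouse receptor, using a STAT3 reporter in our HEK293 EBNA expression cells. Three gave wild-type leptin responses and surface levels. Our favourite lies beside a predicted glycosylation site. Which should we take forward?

Take all three into other cells before choosing. Your mouse needs a receptor that works in neurons, and a line used for protein production can make an impaired receptor look intact in both of your assays. It may simply be better at folding borderline proteins. You could end up with an obese mouse from a supposedly neutral edit.

First, and most importantly, obtain a mouse hypothalamic line and an unrelated non-production line, such as mouse fibroblasts. These two will decide the outcome.

Second, note which substitutions could disturb glycosylation, disulfide bonds or buried residues. Your favourite deserves particular attention, although the others need retesting too.

Third, assemble controls for both lines. You need the unedited receptor, empty vector, known harmless substitutions and a leptin-binding mutant. Add a mildly misfolding mutant if you can, because binding mutants fail even in forgiving cells. A line that scores the misfolding mutant as healthy cannot vouch for your candidates.

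Fourth, confirm that the unedited receptor gives a clear response in each line. Use a DNA dose below the plateau, withdraw serum before stimulation, and keep some wells free of leptin.

Fifth, run identical constructs, reporter and timings, with surface staining in each line. Adjust for transfection efficiency and express activity as (candidate − empty vector)/(unedited − empty vector), always using values from the same line.

Sixth, draw each line's pass mark from its harmless and defective controls. Order the mouse only with a candidate that passes in both. Reject any that fails in both, however good your original data looked, and treat mixed outcomes as unsettled.

Finally, follow up discrepancies by comparing glycan maturation and the fraction of total receptor at the surface.

Little evidence exists on how common this problem is, and the folding mechanism is unproven. Assaying HEK293 EBNA at the same time will help you separate a real host effect from a difference in procedure.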